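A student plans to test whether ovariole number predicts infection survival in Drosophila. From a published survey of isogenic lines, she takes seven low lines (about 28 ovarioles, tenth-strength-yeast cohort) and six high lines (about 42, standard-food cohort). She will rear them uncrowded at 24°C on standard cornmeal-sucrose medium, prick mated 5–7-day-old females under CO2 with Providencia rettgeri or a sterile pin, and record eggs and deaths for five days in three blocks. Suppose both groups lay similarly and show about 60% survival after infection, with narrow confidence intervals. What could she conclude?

Ovariole number is fixed during larval development and the start of pupation, and it depends on both genotype and larval nutrition. Larvae given little yeast become adults with substantially fewer ovarioles. A published count therefore describes a line on a particular diet, and it need not carry over to flies reared on another.

Here, the low lines were measured on tenth-strength yeast and the high lines on standard food. Diet could account for much or all of the gap between 28 and 42. Once she rears everything uncrowded on standard medium, the low lines will probably develop more ovarioles, and the two groups may overlap extensively. Their similar egg output is consistent with that, although egg counts are too indirect to establish it.

She could conclude that these two sets of lines have similar fecundity and similar five-day survival after Providencia rettgeri infection under her conditions. She could not conclude that ovariole number fails to predict survival, because she has not established that her groups differ in ovariole number. Narrow confidence intervals make the survival comparison precise, but they cannot supply the missing contrast.

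She should choose low and high lines from the same standard-food cohort, then confirm the difference by dissecting sisters of the experimental females, perhaps 10–20 per line. Survival can then be analysed against measured ovariole number, with line as the unit of replication and block included in the model.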